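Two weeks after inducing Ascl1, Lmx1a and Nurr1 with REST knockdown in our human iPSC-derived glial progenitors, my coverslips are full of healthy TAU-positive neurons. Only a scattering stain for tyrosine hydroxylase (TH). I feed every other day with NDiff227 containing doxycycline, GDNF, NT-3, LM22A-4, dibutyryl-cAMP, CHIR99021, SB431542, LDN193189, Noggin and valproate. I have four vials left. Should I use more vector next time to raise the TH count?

Hold the vector dose steady and replace the feed. At day 3, put the cells into Neurobasal with B27, retaining doxycycline and your four trophic supplements. Drop SB431542, LDN193189, Noggin, valproate and, above all, CHIR99021, which favors TH in fibroblast conversions but suppresses it in glial ones. Removing additives alone is insufficient, because NDiff227 also serves these cells poorly. TH efficiency may rise about tenfold while TAU hardly changes. Replication behind this advice is sparse, so keep some wells on your old feed and count TH in both.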